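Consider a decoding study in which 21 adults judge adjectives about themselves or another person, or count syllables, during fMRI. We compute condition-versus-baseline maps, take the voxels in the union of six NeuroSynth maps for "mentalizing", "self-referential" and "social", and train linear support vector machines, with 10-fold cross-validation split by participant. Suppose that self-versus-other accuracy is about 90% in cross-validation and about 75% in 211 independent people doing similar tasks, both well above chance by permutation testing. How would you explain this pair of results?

I'll start with the neural difference between judging oneself and someone else. It becomes a blood oxygenation signal, losing fine timing and some ventral prefrontal coverage, then a contrast map that keeps only each condition's average. Combining people blurs individual anatomy. These steps mostly lose information, although a consistent difference in familiarity or effort would travel along with it.

Next the mask discards voxels. Could that create the result? It was chosen independently of these labels, so it cannot manufacture accuracy, and it should cover the medial prefrontal, posterior midline and temporoparietal regions most likely to matter. Omitted voxels might improve performance or shift the weights, but the same mask applies in both tests, so it is an unlikely explanation for the gap.

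The classifier then keeps whatever separates the training maps, including details of that task. Splitting by participant prevents recognition of individuals, but held-out people still share the scanner and procedure. In the independent sample, any advantage from those shared details is probably reduced. Finally, scores become right or wrong answers, and 90% is only about 19 of 21 people, with a rough interval of 70 to 99%. The 75% is good to roughly six points either way.

I would read this as a real self-versus-other pattern that generalizes to new people. The drop is ordinary, reflecting differences in task and acquisition plus an imprecise first estimate. I'd quote 75% as the expected performance on similar tasks, without claiming that the information exists only inside the mask.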